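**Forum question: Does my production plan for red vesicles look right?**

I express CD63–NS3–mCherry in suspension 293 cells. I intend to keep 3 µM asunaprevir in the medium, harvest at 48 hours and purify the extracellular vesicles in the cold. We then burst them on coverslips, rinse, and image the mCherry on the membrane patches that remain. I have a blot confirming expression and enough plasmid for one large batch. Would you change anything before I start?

**Best answer:** Go ahead, and keep the asunaprevir.

The drug causes trouble when someone needs soluble cargo inside the vesicles. They block NS3 during production and expect to release the protein later by washing and warming, but cleavage does not appreciably resume after isolation. Those people should produce without the inhibitor, since cleavage appears slow enough to allow both sorting and release.

You, however, are bursting the vesicles and rinsing the membranes. Any released mCherry would wash away, so your signal depends on the protein staying attached to CD63. Production in 3 µM asunaprevir should give you almost entirely intact fusion, which is what you need.

Add the drug at transfection, harvest as planned, and purify at 4°C. Use the vesicles fresh or store them at −80°C. Since the evidence for this cassette comes from Cre as cargo, check an aliquot with an mCherry antibody before imaging. You should see the fusion roughly 60 kDa above free mCherry, depending on glycosylation, and very little at the free position.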